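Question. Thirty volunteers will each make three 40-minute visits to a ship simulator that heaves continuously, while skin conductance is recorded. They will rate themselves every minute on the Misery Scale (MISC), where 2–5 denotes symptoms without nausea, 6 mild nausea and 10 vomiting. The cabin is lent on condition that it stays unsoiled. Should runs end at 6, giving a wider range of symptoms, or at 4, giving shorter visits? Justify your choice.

Model answer. Ending at 6 relies on the unused grades of a scale to keep an unwanted event at a distance. But grades that rank states say nothing about how long each lasts. A response can linger in one and then cross several between observations.

Here the unused grades are 7 to 9, and the observations are a minute apart. Treating those grades as time to halt the simulator may understate the risk to both volunteers and cabin. With sustained fore-aft oscillation and no vision, roughly a quarter of people tested repeatedly retch or vomit within 30 seconds of reaching 6, sometimes after a plateau. The evidence is limited and the cause unknown, so for heave this is a suspicion to check.

I would choose 4, because mild nausea cannot be trusted to leave any margin. Volunteers should announce every change immediately, and the first rating of 4 or higher should end the run, however flat the preceding ratings. Since this threshold is an untested precaution, the consent form must still mention vomiting, and the owner should hear that prevention isn't guaranteed. I would pilot the rule, keep recording after the cabin stops, count retching and vomiting per person and per visit, and lower the threshold if either occurs.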